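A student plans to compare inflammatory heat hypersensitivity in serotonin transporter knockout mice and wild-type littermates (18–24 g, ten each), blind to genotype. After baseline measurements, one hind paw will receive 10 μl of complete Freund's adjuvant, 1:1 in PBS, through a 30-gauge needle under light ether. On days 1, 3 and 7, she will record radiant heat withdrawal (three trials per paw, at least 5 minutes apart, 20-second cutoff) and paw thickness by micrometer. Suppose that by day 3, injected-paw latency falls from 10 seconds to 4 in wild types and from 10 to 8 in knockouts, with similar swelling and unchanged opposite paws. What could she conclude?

I picture what the mouse goes through. It breathes ether briefly, receives a fine puncture and 10 μl of fluid, and wakes within minutes. The ether and accompanying stress could alter pain responses for minutes to hours, perhaps more in the stress-sensitive knockouts, but the first measurement comes a day later. By day 3, the saline has long been absorbed and the puncture has largely healed, while the oil and killed mycobacteria are still driving inflammation. For the injection procedure to explain the result, it would have to produce a four-second difference between genotypes three days later. That is implausible for a 30-gauge wound, so the lack of a saline group does not undermine this comparison.

On a test day, the mouse feels its paw warm, withdraws it and rests for at least five minutes. Could repeated heating sensitise the skin, or handling produce stress analgesia in the knockouts? Each exposure ends at withdrawal, well before the cutoff, and the skin has time to cool. The opposite paw also shares the testing and the animal's stress state, and its latency is unchanged. Together with equal baselines, that argues against sensitisation, learning or general analgesia on anything like the scale needed.

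I also wonder whether the knockout paw simply experiences less inflammation, since its platelets cannot load serotonin normally. Similar swelling argues against a substantially weaker overall response, although thickness does not measure individual mediators. A difference in those could be how the genotype acts, and would leave the behavioural finding intact.

I think she could conclude that mice lacking the serotonin transporter develop less adjuvant-induced heat hypersensitivity at day 3, with latency falling by 20% compared with 60% in wild types, despite normal baseline heat sensitivity and comparable swelling. Days 1 and 7 will show whether the reduction holds throughout or reflects altered timing. The experiment does not establish whether the cause is peripheral, central or developmental.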